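A dopamine mimic that barely increases outgrowth from neuron-like cells might be dismissed as feeble. But PC12 cells engineered with the D1 dopamine receptor already extend processes unprompted, probably because they secrete dopamine and respond to it.

An iron carrier can be misjudged too. Bacteria in medium enriched with digested protein obtain iron through that supplement, and gain little from another source. In each assay, the control has moved partway towards the treated state.

**Worked case**

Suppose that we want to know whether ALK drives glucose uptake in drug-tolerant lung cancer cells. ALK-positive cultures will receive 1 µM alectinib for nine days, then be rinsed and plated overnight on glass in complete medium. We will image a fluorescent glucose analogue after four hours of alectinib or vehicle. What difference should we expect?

The probe is also the agent used to prepare the sample. Where preparation has already produced an effect, the probe can reveal only what remains. Here the nine-day exposure stands in for the secreted dopamine or the supplement. Expect little difference, whether or not active ALK promotes uptake. Reading this as ALK-independent metabolism would be unjustified.

ALK phosphorylation stays low a day after alectinib withdrawal, despite drug-free medium. The drug may be retained, though this is unproven. As the cells do not manufacture it, there is no source to block, and recovery must be timed instead. Follow phosphorylated relative to total ALK over days 0, 1, 3, 7 and 15, against parental and on-drug cultures. Measure uptake as soon as phosphorylation returns, confirming in sister wells that ALK is active and that the cells remain tolerant.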